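Molecular biologists who want to know whether a short sequence affects RNA splicing put it into a test gene and compare it with a supposedly neutral insert. That insert can harbour an unnoticed signal that suppresses splicing at a nearby site. Sequences that really suppress it then seem to do nothing.

Pharmacologists separating an antibiotic's effects on gut bacteria from its effects elsewhere compare oral doses with injections. In rats, however, repeatedly injected vancomycin lowers bacteria-related blood chemicals too, possibly because some enters the intestine in bile. Both comparisons lose part of the answer because the control moves the same way as the treatment.

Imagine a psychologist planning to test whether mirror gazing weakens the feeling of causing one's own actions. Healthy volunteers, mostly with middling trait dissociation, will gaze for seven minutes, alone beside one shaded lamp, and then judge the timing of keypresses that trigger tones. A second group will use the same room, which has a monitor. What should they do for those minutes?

The tempting answer, a gentle nature video, would give this experiment its own suppressing insert or wandering injection. Such viewing, done passively and alone in dim light, raises depersonalization/derealization, the sense that oneself or the world is unreal, in average and high dissociators. Both groups would reach the keyboard somewhat detached, and a real effect on agency could vanish in the comparison.

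No analogy says what to use instead, but the limited evidence favours reading. Put a neutral factual article on the monitor, keep the lamp and duration the same, and say, "Please read this article until I ask you to stop." Assess trait dissociation on a different day. Measure unreality and absorption separately at the start, after the seven minutes and after the keypresses. Readers may well become more absorbed, but their feelings of unreality should barely change. Verify that before trusting a finding of no difference.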